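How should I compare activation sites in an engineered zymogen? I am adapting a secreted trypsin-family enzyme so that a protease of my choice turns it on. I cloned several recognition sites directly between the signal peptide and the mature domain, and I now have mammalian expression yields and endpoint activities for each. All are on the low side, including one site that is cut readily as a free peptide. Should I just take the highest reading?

Equal amounts of purified protein can contain very different amounts of activatable zymogen, so your readings score the scaffold along with the site. Yours is missing the acidic propeptide of trypsinogen, the part enterokinase recognizes. Leaving it out tends to depress expression, and it can cost trypsin roughly three quarters of its activity and leave granzyme B with no measurable signal. Your ranking could therefore discard a good site.

The main fix is to reclone in this order: signal peptide, acidic propeptide, new site, mature domain. If your enzyme is trypsin, retain its full propeptide. Otherwise, try borrowing the segment. Make cleavage land exactly at the mature N-terminus, so that all the added material departs, and attach any tag to the C-terminal end.

Next, express each site with and without the propeptide in the same run. Keep one column for yield and another for activity per milligram. When both are low, suspect the backbone. This pairing also checks the advice, which rests on just two enzymes with one site in one host.

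Replace your single endpoint with a time course, including no-activator controls, and work at the plateau. Allow several hours for trypsin and around a day for granzyme B. Do not rush to blame self-digestion, because both can keep most of their activity for weeks, given 1 mM calcium in trypsin's case.

Then fit substrate curves and compute the window as Vmax with activator divided by Vmax without. Useful constructs can reach a few dozen to roughly a hundred, while Km barely moves. Verify removal of the propeptide by immunoblotting and the cut position by N-terminal sequencing.

Finally, try the other proteases in your intended samples, without assuming that leftover residues keep the enzyme off after an upstream cut. Enterokinase remains a strong activator and must be absent. Serum inhibitors can also block activators such as prostate-specific antigen.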